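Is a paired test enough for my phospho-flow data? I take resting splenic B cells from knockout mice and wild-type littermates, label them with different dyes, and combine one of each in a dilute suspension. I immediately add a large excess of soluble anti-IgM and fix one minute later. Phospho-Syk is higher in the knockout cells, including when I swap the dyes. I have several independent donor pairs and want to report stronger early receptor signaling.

Yes. An internal wild-type control becomes misleading when the mutant changes it, as can happen over days of competition for T cell help. That situation calls for parallel wild-type:wild-type mixtures. Your cells came from separate animals and spent one minute together with stimulus in excess, so they had nothing scarce to compete for. Sharing the tube simply equalizes handling. Calculate the knockout-minus-wild-type difference for each donor pair, averaging technical repeats first, and report the paired test with a confidence interval. Your interpretation is reasonable.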